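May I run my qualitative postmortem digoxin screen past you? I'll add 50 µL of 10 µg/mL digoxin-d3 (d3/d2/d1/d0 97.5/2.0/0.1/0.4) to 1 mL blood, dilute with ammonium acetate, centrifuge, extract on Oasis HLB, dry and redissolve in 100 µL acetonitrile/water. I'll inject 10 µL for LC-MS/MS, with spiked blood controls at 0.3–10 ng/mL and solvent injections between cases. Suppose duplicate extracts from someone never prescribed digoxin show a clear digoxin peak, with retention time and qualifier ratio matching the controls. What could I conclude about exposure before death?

If this turned out to be a false positive with every control passing, the source would have to give authentic digoxin in both extracts while being absent from your solvent injections. Your internal standard fits that description. You add 50 µL of 10 µg/mL, or 500 ng, to each millilitre of blood. With 0.4% unlabelled material, that supplies about 2 ng/mL of ordinary digoxin.

That is nearly seven times your lowest control and around the top of the traditional therapeutic range. Because it really is digoxin, its retention time and qualifier ratio will match, and duplicates will agree. Clean solvent injections argue against carryover, but contain no internal standard. Your spiked controls are meant to be positive, so they would pass a qualitative check. The clue would be that the 0.3 ng/mL control behaves like about 2.3 ng/mL, giving a large intercept if you plotted the responses.

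You therefore cannot conclude that this person was exposed, because drug-free blood will give a clear peak under this procedure too. Extract blank blood with and without the internal standard. I expect a peak only with it, at a digoxin-to-d3 area ratio of roughly 0.004. A case ratio well above that would suggest additional digoxin, but the peak's presence alone tells you nothing.

Then re-extract the case with much less standard, around 5 ng per mL of blood, which would contribute only 0.02 ng/mL. Include blank blood plus standard in every batch and set your cutoff comfortably above its response. A case aliquot extracted without standard provides a further direct check. Only a peak that survives those changes would support exposure before death.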